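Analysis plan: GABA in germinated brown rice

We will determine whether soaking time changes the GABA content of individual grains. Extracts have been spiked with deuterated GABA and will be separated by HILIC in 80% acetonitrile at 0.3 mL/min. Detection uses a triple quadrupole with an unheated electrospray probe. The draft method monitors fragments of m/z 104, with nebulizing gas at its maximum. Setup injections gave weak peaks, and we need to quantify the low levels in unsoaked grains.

The precursor will be chosen before any study extracts are run. With this probe and eluent, high nebulizing gas and LC flow can drive an amine almost wholly into its acetonitrile adduct, 41 units above [M+H]⁺. The draft transitions would register that shift as poor ionization, even if total ion signal had increased.

1. We will acquire full scans of a GABA standard eluting from the column under the intended conditions, extracting m/z 104 and 145. Flow injection will not be substituted, because it can overstate the protonated share.

2. We will test nebulizing gas from 1 to 3 L/min and LC flow from 0.1 to 0.3 mL/min, tabulating both absolute intensities and their ratio, R = I(104)/I(145).

3. We will raise drying gas and desolvation line temperature. If R stays well below 1, m/z 145 becomes the preferred precursor. The fallback is m/z 104 with both flows lowered. Acetonitrile will remain high enough to preserve retention.

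4. We will select quantifier and qualifier fragments from the GABA skeleton. The 145 → 104 transition will be avoided because solvent loss offers little selectivity.

5. Deuterated GABA will be monitored as the corresponding ion, and calibration will use area ratios to compensate for variable adduct formation. Source settings will then be frozen.

6. Wherever both precursors are measurable, we will compare their calibration slopes, matrix factors and calculated concentrations in rice extract.

7. Calibration will extend down to the level needed for unsoaked grains. Acceptance there requires accuracy within ±20% and a CV no greater than 20%, allowing for endogenous GABA in spiked controls. A signal-to-noise estimate will not suffice.

Support for this approach comes from a single other analyte and instrument model. GABA may behave differently, and m/z 104 will be retained if it performs better in the extracts.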